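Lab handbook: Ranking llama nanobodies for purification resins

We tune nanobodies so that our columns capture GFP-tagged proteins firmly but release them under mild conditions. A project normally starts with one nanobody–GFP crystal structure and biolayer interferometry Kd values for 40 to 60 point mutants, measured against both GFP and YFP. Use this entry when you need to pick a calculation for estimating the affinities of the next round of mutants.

1. **Withhold about a quarter of the mutants.** Trying many calculations favors lucky winners, so you will need fresh data at the end.

2. **Model every complex in both Rosetta and Modeller.** Never skip this step. Make about 20 models per mutant and parent, with a common template and the same final minimization. Any result belongs to the builder and score together, and the wrong builder can cost a good score around half its correlation. That figure rests on little evidence, from conventional antibodies, so these steps check it for nanobodies.

3. **Run several fast scores on both sets.** Include FoldX, MM-GBSA and a statistical potential, each prepared as it normally requires. FoldX repair cannot replace step 2, because it keeps the backbone it receives.

4. **Correlate each mutant's average with RT ln Kd.** Averaging suppresses scatter among models, although errors common to them remain.

5. **Check sampling.** Plot correlation against model count with error bars from bootstrapped models, and extend the run if the curve still climbs. Compare pairwise heavy-atom RMSD, because nearly identical models can give a flat curve without being right.

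6. **Inspect GFP and YFP separately before merging.** Target-specific offsets in the score can obscure or invert the combined relationship.

7. **Estimate the noise limit.** Perturb two copies of the measured free energies with Gaussian error matching our replicates, correlate them, and average over many repeats. This shows how much improvement is realistically left.

8. **Adopt a builder and score as one protocol.** Compare candidates by bootstrapping mutants and confirm on the withheld quarter. Record both programs, since validation does not transfer to another builder. If an inherited protocol performs badly, rebuild its structures before retiring its score or turning to dynamics.

9. **Express a generous, varied panel.** Single predictions often miss. Mutants that may sit differently on GFP may need docking, because these models inherit the crystal's orientation.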